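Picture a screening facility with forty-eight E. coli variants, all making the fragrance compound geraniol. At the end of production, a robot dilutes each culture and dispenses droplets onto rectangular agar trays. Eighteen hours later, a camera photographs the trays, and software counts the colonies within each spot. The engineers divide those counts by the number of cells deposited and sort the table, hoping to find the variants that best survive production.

That photograph records survivors multiplied by the fraction already visible, and the fraction can differ for every variant. Product-stressed cells may keep forming colonies for roughly five days, so your best survivor could be sitting near the bottom of the table. Keep the trays moist at room temperature and photograph them daily, using spots whose colonies remain separate. Five days is only a loosely established starting point, so continue until every variant shows two straight days without newcomers. Then sort by final colonies per cell deposited, and report recovery time separately.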